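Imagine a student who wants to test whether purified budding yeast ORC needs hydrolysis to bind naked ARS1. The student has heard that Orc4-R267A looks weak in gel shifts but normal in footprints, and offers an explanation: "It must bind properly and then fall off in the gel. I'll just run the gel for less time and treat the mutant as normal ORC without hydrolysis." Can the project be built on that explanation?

The student might be right about the gel, but that is only a possibility. Look at the conditions. The mutant binds weakly in gel shifts at 150 mM KCl and 0.3 mg/ml competitor DNA. It looks normal in DNase I footprints at 50 mM KCl and 0.08 mg/ml competitor. Both the method and the buffer have changed. The extra salt and competitor may expose the defect, the complex could come apart during electrophoresis, or the protein preparations could differ. We do not know how the mutation removes ATP stimulation, so we cannot count on a shorter run to restore it.

Here is what you can count on. In a gel shift, ATP improves wild-type binding about sevenfold and mutant binding not at all. Taken at face value, that says hydrolysis is required. But give wild type ATPγS and it binds about as well as with ATP, so hydrolysis is not required.

Our student should therefore prepare three wild-type reactions, all below saturation: one with ATP, one with ATPγS and one without nucleotide. The third receives 0.25 U of apyrase before ORC is added. Alongside them go a Walker A mutant, to reveal ATP-independent binding, and a probe with its ORC site disrupted, to demonstrate specificity.

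Next, divide the single-ORC band by the sum of that band and the free probe. Scale everything to the wild-type ATP lane of the same gel. Then take the ratio of binding with nucleotide to binding without, remembering that about one means no stimulation.

ATPγS does hydrolyse slowly, so measure turnover if the incubation is long, and try cutting the time first if there is much. It also blocks hydrolysis by Cdc6 and Mcm2–7, so it cannot pick out ORC's role once they join the reaction.

The mutant remains reasonable for mild footprinting, once checked against wild type. This gel-shift project should be built on wild type with ATPγS.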